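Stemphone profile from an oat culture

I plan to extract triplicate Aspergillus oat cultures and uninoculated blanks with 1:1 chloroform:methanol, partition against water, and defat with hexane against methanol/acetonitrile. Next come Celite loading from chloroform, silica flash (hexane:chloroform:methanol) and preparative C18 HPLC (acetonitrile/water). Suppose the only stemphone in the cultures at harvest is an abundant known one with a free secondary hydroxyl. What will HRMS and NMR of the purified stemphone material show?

This workflow separates compounds by solubility and polarity. Chloroform:methanol extracts moderately lipophilic metabolites such as stemphones, and the water partition removes sugars and salts. Hexane then takes away oat oil and fungal fats, leaving the stemphone mainly in the methanol/acetonitrile layer. Celite is an essentially inert loading support, and silica followed by C18 provides two complementary separations.

The question for any isolation is whether the handling could turn the natural compound into an apparent new analogue. A secondary alcohol can be acylated, oxidised or eliminated, but these reactions need a suitable reagent or reasonably forcing conditions. Here there is no acylating reagent or even an ester solvent, and no added oxidant, strong acid or base. Methanol can react with quinones or esters, and silica is mildly acidic, but ordinary contact times near room temperature should give traces at most. Those would not displace an abundant parent compound as the main product and would generally separate from it during HPLC.

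The purified material should therefore be the same known stemphone that was in the cultures, with its secondary hydroxyl intact.

HRMS should match its molecular formula within a few ppm, typically as [M+H]+ or [M+Na]+. Any water-loss or other fragment ions formed in the source will coelute with the parent and do not represent additional stemphones.

The proton and carbon NMR spectra should show one main set of signals matching the known compound in the same solvent. The hydroxyl-bearing methine should appear at its usual position, roughly 3–4.5 ppm for the proton, without the downfield shift of about 1 ppm that acylation would cause. HSQC and HMBC should confirm the known connectivity, although the exchangeable OH proton itself may be broad or invisible. All three cultures should yield the same compound, with some variation in amount, and the oat blanks should yield none.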